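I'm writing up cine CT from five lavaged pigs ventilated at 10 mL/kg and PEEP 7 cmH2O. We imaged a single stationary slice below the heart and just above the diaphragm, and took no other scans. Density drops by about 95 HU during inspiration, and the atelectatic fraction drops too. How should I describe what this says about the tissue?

Report both drops as fixed-plane measurements that are probably conservative. Your frames contain slightly different tissue, because inspiration moves lung caudally. Despite basal collapse, pig lung at this level gets denser towards the hilum on each side, by roughly 3 HU/mm, so the arriving tissue masks some of the fall. Perhaps 5–15 HU is hidden, but that estimate is unvalidated, so leave your number unadjusted. Other laboratories' findings are mixed. Check the gradient in your next animals by scanning three adjacent slices simultaneously during ventilation and regressing inspiratory density on position.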